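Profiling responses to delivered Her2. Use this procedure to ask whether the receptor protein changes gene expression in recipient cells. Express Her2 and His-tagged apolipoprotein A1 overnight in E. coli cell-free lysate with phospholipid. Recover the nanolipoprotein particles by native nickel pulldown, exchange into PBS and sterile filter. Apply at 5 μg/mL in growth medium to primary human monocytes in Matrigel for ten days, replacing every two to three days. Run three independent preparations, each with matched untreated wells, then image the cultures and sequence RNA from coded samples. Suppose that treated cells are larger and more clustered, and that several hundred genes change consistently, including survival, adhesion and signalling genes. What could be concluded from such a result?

I first ask what this purification was built for. Nickel pulldown of cell-free nanolipoproteins supplies receptors for biochemical work, where traces of bacterial material often matter little. Moving it into culture assumes that the recipients ignore those traces. Many epithelial lines nearly do, but primary monocytes carry CD14 and TLR4 and respond to tens of picograms of endotoxin per millilitre.

Would enough get through? E. coli lysate is rich in endotoxin, which associates with lipid particles and apolipoprotein A1. Native washing, buffer exchange and sterile filtration will not reliably remove it. At 5 μg/mL, just 0.01% contamination by mass gives 0.5 ng/mL, renewed at every feed, and I would expect more. Lipoprotein binding blunts its activity, but probably not enough. Enlargement, clustering and altered survival and adhesion genes are just what activated, differentiating monocytes would show, and three preparations would reproduce the same contamination.

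I also consider the carrier, since apolipoprotein A1 and phospholipid extract cholesterol and alter monocyte signalling. That is probably the smaller effect, but untreated wells control for neither.

I could conclude only that the preparation changes monocytes, most likely through endotoxin and other bacterial products, with no effect attributable to Her2. I would remake it in an endotoxin-free or mammalian system, check residual activity with a spike-controlled assay, and compare it with identically prepared empty particles and particles carrying an unrelated membrane protein. TLR4 blockade would test the endotoxin contribution, while confirmed delivery and a kinase-dead Her2 comparison would test receptor signalling.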